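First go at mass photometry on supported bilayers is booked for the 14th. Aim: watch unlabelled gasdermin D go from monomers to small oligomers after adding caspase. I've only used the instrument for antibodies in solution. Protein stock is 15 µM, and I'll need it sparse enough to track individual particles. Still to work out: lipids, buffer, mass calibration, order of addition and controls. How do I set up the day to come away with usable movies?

Spend the morning getting a clean bilayer and the right particle density, and save cleavage for the afternoon. Beforehand, confirm activity by liposome leakage, rehearse the bilayers, and check that your software supports tracking.

I'd start with DOPC containing 20% DOPS, bringing a 10% cardiolipin mix in case binding is weak. Fuse fresh, small vesicles at about 0.2 mg/mL on plasma-cleaned coverslips with 2 mM magnesium chloride for 20 minutes. Rinse thoroughly into filtered 20 mM HEPES, pH 7.4, and 150 mM NaCl, never letting the surface dry.

Omit DTT, TCEP and 2-mercaptoethanol, and calculate carryover from both protein stocks, since 1 mM can suppress stable membrane association of low nanomolar gasdermin. This varies between labs, so compare particle density with and without 1 mM DTT before interpreting oligomer sizes.

Calibrate with your usual standards at matching settings, then check against streptavidin on a bilayer with about 0.01% biotinylated lipid. The 31 kDa N-terminal monomer will probably be undetectable, and full-length protein barely binds, so expect tracks to begin at dimers or trimers.

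Record bare bilayer, add 10 nM gasdermin from a fresh intermediate dilution, record again, then add caspase at roughly 5 to 10 nM. Take one-minute movies over 30 minutes, adjusting gasdermin threefold in fresh wells until tracks rarely cross. Include caspase alone, uncleaved gasdermin and, ideally, inhibited caspase.

Cleavage may be slow at these concentrations, so bring enough to cleave a concentrated aliquot and dilute it straight onto the bilayer. Analyse your first movie before using more wells.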